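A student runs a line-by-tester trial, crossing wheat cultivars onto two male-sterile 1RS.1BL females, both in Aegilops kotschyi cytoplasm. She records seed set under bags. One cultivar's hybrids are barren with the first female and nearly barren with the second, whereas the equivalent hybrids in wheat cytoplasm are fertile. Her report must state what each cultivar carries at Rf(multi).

**Can she report a weak allele?**

She cannot yet. Functional alleles can give barren F1s, possibly through genetic background, and her controls implicate only the cytoplasm.

**Which cross should come next?**

She should put 1RS.1BL maintainer pollen on the F1s, identify 1B + 1RS.1BL progeny by banding, and compare their bagged heads with a known single-dose restorer's.

**How should she interpret the counts?**

Roughly 2 seeds per spikelet means normal restoration at unchanged dosage. Limited evidence makes this the likeliest result. Continued sterility needs confirming in later backcrosses with both testers.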